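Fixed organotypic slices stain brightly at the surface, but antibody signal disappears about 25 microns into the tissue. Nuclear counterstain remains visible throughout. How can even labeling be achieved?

This is most likely poor antibody penetration, so permeabilize harder and incubate for days. The visible counterstain argues against an imaging depth limit, since small dyes enter much more easily than IgG.

For the next batch, I would do the following:

- Fix in 4% paraformaldehyde for one to two hours, since longer fixation can reduce access.
- Cut out the membrane around each slice and stain it free-floating with gentle rocking.
- Permeabilize overnight in 1% Triton X-100 at 4 degrees, then block for several hours in 5% serum with 0.3% Triton.
- Incubate with primary for three days at room temperature in blocking buffer with 0.02% azide.
- Give the secondary one to two days, with at least three one-hour washes after each antibody.

If a sharp, bright rim persists, abundant antigen may be consuming the antibody at the surface. Use 500 microliters per slice and compare your usual concentration with three times as much, replenishing daily.

To identify the limiting step, cut a stained slice crosswise and reapply secondary alone. If the exposed core lights up, the secondary was limiting, and Fab fragments should help. If it stays dark, work on the primary and fixation.

For stubborn or already overfixed tissue, cryoprotect in 30% sucrose and resection at 20 to 30 microns.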